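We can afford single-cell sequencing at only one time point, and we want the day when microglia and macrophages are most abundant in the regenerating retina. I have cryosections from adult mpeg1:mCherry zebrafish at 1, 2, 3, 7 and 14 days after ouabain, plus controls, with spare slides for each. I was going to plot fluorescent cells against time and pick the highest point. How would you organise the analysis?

A quick plot could put the peak on the wrong day. During days 1–3, the reporter misses many apparent macrophages, whereas mpeg1 labelling is essentially complete in controls and regenerated retina. Recovering expression could therefore pass for continued accumulation.

Build the curve from L-plastin instead. Stain three or four non-adjacent sections per fish, with DAPI, and tally every intact nucleus within L-plastin-positive cytoplasm, red or not. Leave out engulfed dead nuclei and use the same layers throughout. Plot 100 × count / length in µm along the outer nuclear layer's base, because retinal thickness changes over this period.

For every day, examine adjacent slides with Mpx and H&E. Where macrophage morphology dominates and neutrophils are rare, keep the total. Elsewhere, subtract neutrophil density before choosing the peak.

The shortfall's size is poorly known, so also plot 1 − (double-positive cells / L-plastin-positive cells). If it is appreciable on your chosen day, sorting on mCherry would exclude those cells from sequencing too.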